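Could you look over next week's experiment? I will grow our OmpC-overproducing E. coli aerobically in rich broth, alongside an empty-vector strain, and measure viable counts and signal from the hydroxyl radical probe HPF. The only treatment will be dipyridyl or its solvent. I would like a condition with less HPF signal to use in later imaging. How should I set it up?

Dipyridyl is a reasonable choice. The concern with it arises in combination with a membrane-active compound such as SM10, where it raises HPF signal, DNA damage and killing in aerobic E. coli even though it does not kill alone. Your stress comes from OmpC overproduction with no such compound present, and there dipyridyl lowers both signal and killing.

Grow three independent cultures of each strain and divide them between solvent and your usual dipyridyl dose. Keep aeration, dye loading and sampling time matched. Take an unstained portion of each for background subtraction, and plate for counts when you read fluorescence. Experience with this chelator differs from lab to lab, so confirm the drop in those readings, which you are collecting anyway.

Describe the result as a lower HPF signal. OmpC overproduction kills about as well without oxygen, so better survival would not show that death requires radicals. Your imaging needs no such claim, so run the experiment as planned and use the dipyridyl culture as your low-signal condition.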